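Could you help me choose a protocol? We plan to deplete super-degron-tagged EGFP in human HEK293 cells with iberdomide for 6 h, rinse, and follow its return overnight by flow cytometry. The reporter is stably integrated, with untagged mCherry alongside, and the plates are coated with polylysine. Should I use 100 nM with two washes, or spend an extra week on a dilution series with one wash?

Losing the construct overnight would be the usual concern, but yours is integrated. I would look instead at your need for one treatment both to act and to stop acting. Once an effect nears its ceiling, more compound adds little to it, yet can make it harder to reverse, possibly because enough stays behind to keep working.

Here the effect is degradation, and if it outlasts the rinse, you will conclude that your cells replace EGFP more slowly than they can. In mouse cells, the signal after 0.1–1 μM iberdomide rises at 3 h and falls again by 6 h, despite a second wash. About 10 nM depletes almost as fast and allows a lasting return to roughly 70%. Human cells can be 10–100 times more sensitive, so I suspect that even 10 nM could be too much for yours.

Run the series, perhaps 0.1, 0.3, 1, 3 and 10 nM, and carry every dose through washout beside identically washed vehicle wells. Read EGFP relative to mCherry before treatment and at 0, 3, 6 and 24 h after rinsing. Keep the lowest dose that depletes enough and whose last two readings stay near or above the 3 h value.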